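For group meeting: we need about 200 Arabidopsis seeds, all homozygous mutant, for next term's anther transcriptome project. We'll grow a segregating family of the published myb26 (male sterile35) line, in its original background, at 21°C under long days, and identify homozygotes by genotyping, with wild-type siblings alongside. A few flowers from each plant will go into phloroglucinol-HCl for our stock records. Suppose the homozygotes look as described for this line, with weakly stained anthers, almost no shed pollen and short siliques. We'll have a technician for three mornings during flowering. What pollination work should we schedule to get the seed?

With a male sterile line, our reflex would be to bring in pollen from a fertile sibling. Wild-type pollen would give us only heterozygotes, though, and pollen from a heterozygote would give half homozygotes, which we couldn't pick out as seed. Neither delivers the stock we need, so it matters why these plants are sterile.

MYB26 is required for the lignified secondary thickening of the endothecium, which provides the force that opens the anther as it dries. Weak phloroglucinol staining, almost no shed pollen and short siliques all fit anthers that stay shut. None of them implies dead pollen. In this line the grains develop and are fertile once released mechanically, so we can open the anthers ourselves and self the homozygotes.

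Could the trapped pollen let us down anyway? Heat stress or an unfamiliar background might add a second defect, but we're growing the original line at 21°C and supposing that it looks as described. The female side is functional too, with the siliques staying short simply for lack of fertilisation. We see no reason for a separate viability assay, since elongating siliques will tell us within a few days. Stray pollen from the siblings is a small but real risk, because these stigmas have no self pollen to compete with it and any spontaneous silique could be outcrossed.

As for labour, even a cautious fifteen to twenty seeds per successful silique means we need only ten to fourteen successes. No emasculation is required, so fifteen flowers a morning is comfortable and allows for half of them failing.

We'll book all three mornings, a couple of days apart, for tearing open mature anthers from freshly opened homozygous flowers with fine forceps and dabbing the pollen onto homozygous stigmas, about 45 flowers in total. We'll keep the mutants out of contact with their fertile siblings and harvest only tagged, hand-pollinated siliques. That is very likely to give us over 200 homozygous seeds.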